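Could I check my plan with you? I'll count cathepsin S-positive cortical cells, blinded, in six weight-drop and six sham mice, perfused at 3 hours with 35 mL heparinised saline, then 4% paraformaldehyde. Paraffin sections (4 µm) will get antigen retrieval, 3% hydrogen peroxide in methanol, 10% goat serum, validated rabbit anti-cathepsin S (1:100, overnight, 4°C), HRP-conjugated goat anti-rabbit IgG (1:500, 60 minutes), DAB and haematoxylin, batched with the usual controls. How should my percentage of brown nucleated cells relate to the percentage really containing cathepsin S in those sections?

Your brown-cell percentage should closely track the percentage really containing cathepsin S, allowing for a few cells with too little to detect.

Could anything else make them brown? Red cells have peroxidase-like activity, and weight drop can leave small bleeds that perfusion won't clear. But 35 mL of saline is many times a mouse's blood volume, the peroxide in methanol should quench what remains, and red cells have no nuclei, so you wouldn't count them. Neutrophils do have nuclei and peroxidase, but few will have entered the cortex by 3 hours, and they get the same quench.

Then there's the secondary antibody. Goat serum blocks nonspecific sticking, and an anti-rabbit reagent at 1:500 should bind little of the mouse IgG that leaks into injured cortex. For either source to distort the count, it would have to produce distinctly brown cells, which would be obvious on the no-primary sections among your usual controls. With a validated primary, batched staining and blinded counting, I'd run it as planned.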